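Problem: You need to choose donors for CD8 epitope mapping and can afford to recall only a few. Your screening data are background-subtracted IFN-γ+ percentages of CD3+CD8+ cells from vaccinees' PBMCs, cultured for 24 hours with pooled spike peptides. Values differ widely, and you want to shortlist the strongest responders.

Action: Regate before ranking. Within viable CD3+ singlets, remove TCRγδ+ cells and Vα7.2+CD161-high MAIT cells, then select CD8 and recompute the peptide-minus-DMSO percentage. Alternatively, rescreen using about eight hours of stimulation.

Reason: In day-long cultures, specific T cells release IFN-γ that triggers MAIT, γδ and NK cells, which may account for most positive events. A MAIT-rich donor can therefore top your ranking with few CD8 cells worth mapping. This signal is missing from DMSO wells, so subtraction leaves it, and the triggered cells also pass a CD69 gate.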